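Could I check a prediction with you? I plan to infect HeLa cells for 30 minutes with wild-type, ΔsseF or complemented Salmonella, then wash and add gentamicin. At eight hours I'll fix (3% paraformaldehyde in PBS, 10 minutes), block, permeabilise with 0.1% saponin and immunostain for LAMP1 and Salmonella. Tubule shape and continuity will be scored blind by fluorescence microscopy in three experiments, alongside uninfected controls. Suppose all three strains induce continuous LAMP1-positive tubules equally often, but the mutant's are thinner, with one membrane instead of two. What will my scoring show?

On your supposition, the natural prediction is that all three strains score alike. Both kinds of tubule are around or below the optical resolution limit in width, and LAMP1 staining cannot count membranes, so the mutant's should just look dimmer. But that assumes they survive preparation equally well.

If the experiment gave a convincing wrong answer, I would look first at fixation. Ten minutes in 3% paraformaldehyde crosslinks proteins incompletely and does little to stabilise lipids, and tubular endosomal membranes readily break into vesicles under these conditions. Saponin and washing add further stress. The thick, double-membrane wild-type tubules generally survive, whereas thin, single-membrane ones are much more vulnerable. Breaking even a moderate fraction would shift your continuity score, and I would expect many to break. Your controls would miss this: uninfected cells lack these tubules, and complementation restores the sturdy structure, making the artefact look like a properly rescued phenotype.

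Dimness could also create apparent gaps where thin tubules fall below your detection threshold. That is probably the smaller effect with good LAMP1 staining, but it pushes in the same direction.

Your scoring will therefore most likely show fewer continuous tubules with ΔsseF, replaced by beaded strings of LAMP1 puncta (the appearance called pseudo-SIFs), while wild-type and complemented infections look continuous. You could wrongly conclude that SseF is needed for continuity in living cells. To separate the two, image all three strains live in LAMP1-GFP cells at eight hours, then follow the same cells through fixation. A glutaraldehyde-containing fixative should preserve the tubules better, provided you quench autofluorescence and check antibody binding. Showing one membrane versus two will need electron microscopy.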